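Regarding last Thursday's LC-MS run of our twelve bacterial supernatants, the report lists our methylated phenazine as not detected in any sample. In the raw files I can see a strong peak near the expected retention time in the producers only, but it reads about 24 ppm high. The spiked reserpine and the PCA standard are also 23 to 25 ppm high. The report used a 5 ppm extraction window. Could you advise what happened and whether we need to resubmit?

This is almost certainly a mass calibration error, and you probably don't need to resubmit. Both known compounds are off by the same amount as your peak, so a 5 ppm window would have missed all three. The likely cause is a stale calibration or a lock mass correction that failed or wasn't applied.

Ask the facility to recalibrate the existing files and reissue the report. Send them the observed and theoretical masses for all three compounds, with an extracted ion chromatogram from a producer and a nonproducer. They can correct against reserpine (protonated ion at m/z 609.2807) and use PCA (m/z 225.0659) as an independent check, which is useful because it is much closer to your compound in mass. Have them check the offset in every injection in case it drifted, and review any other negative calls from that run.

For a quick answer today, multiply your theoretical m/z by 1.000024 and extract at that value with a 5 to 10 ppm window. Alternatively, use 30 to 40 ppm around the original value to locate the peak, though that is too wide to support an identification. If the corrected mass is within 5 ppm and the peak remains confined to the producers, you have good evidence for your compound.

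I would call the assignment putative until you have matching MS/MS or coelution with an authentic standard, since accurate mass cannot distinguish isomers. Check the isotope pattern as well, and hold off on using peak areas until the data have been reintegrated.

A rerun is only needed if the offset is too erratic to correct, the standards still fail after correction, or you need fragmentation data that weren't collected. Ask the facility now to keep any remaining sample at minus 80 °C in the dark. Some methylated phenazines degrade quickly, so if the vials have sat in the autosampler since Thursday, send fresh supernatants for any repeat.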